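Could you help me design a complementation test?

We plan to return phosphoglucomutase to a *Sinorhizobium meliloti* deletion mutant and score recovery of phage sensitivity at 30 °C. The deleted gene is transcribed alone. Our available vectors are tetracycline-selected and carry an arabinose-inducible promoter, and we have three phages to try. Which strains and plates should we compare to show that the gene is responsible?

Most people would worry about disrupting downstream genes in an operon, but yours is transcribed alone.

Look instead at the substance you must add to get expression. A control that simply leaves an addition out cannot reveal its unintended actions. In flow cytometry, mast cells bind even irrelevant antibodies, so a tube with the antibodies omitted makes that sticking look like specific staining.

Your addition is a sugar, given to cells with faulty sugar metabolism. If it relieves the defect, comparing induced with uninduced plates will exaggerate or invent complementation. Arabinose alone does reverse resistance to some phages in an *Erwinia* phosphoglucomutase mutant, although pathway maps offer no obvious bypass and bulk exopolysaccharide doesn't recover. I can't say whether your species behaves that way.

Titer each phage on the wild type, the empty-vector mutant and the complemented mutant, with and without 0.2% arabinose. The gene earns credit where the complemented strain is more sensitive than the empty-vector mutant on identical plates. If arabinose makes them equally sensitive, reclone with the native promoter.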